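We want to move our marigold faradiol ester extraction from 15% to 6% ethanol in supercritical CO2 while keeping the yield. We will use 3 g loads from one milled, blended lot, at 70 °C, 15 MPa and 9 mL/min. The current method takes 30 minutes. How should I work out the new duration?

Flower variability is what most people would ask about, but your blended lot takes care of that. I notice instead that solving for time presupposes an unchanged destination. Build in a false premise, and the quantity you solve for inherits the mistake. Virologists who assume two reporter colours contribute equally, when they don't, end up undercounting the genomes that found an infection.

For you, assuming one extractable amount would turn a lower plateau into an apparently slower rate, and overpromise recovery. Less ethanol can lower the plateau, though labs disagree and sometimes see the weaker run nearly catch up.

Test yours by collecting ten-minute fractions at both levels for at least an hour. Fit cumulative yield per gram to Y = A × (1 − exp(−kF)), where F is solvent volume per gram, with a separate plateau A and rate k for each. If the 6% curve is flat by 30 minutes, doubling adds only about a tenth, so a large gap calls for stronger conditions. If it is still climbing, choose the duration from its late fractions.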